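An oxygen calibration is meant to reveal how an oxide gas sensor works, by relating resistance to the energy needed to remove an electron. On one form of tungsten oxide the relation changes direction, possibly because of adsorbed oxygen molecules. Forcing a line through it misassigns the mechanism.

A movement model is meant to divide an animal's track into sustained behaviours. If Gaussian noise is imposed, one outlying frame counts as overwhelming evidence of a switch, and long bouts shatter. In both cases, a rigid assumption exports its error to the answer.

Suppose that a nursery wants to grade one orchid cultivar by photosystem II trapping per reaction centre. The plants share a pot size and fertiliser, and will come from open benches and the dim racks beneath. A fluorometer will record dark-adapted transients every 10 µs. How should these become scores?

The obvious choice, the JIP-test, has matching parts.

| Case | Imposed | Distorted |
|---|---|---|
| Sensor | Straight line | Mechanism |
| Track | Gaussian noise | Bout length |
| Orchid | Unconnected photosystems | Trapping |

Connectivity slows the early rise and lowers calculated trapping. Rack plants are probably better connected, so they could be wrongly downgraded.

Since growth light can overturn the ranking, estimate each trace's curvature. Read fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and maximum (Fm):

- VJ = (FJ−F50)/(Fm−F50)
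- W = (F100−F50)/(FJ−F50)
- WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)
- C = (WE−W)/[VJ×W×(1−WE)]

Multiply standard trapping, 4(F300−F50)/(FJ−F50), by 1 + C. Both scores are model estimates, so test benches against racks with each, and flag plants whose grade changes.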